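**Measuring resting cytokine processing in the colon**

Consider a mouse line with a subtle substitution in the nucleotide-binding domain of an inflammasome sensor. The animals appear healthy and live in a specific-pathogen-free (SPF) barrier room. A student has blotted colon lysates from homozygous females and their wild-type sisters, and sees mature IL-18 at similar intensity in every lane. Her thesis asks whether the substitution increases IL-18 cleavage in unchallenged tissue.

A quick verdict of "no effect" would overlook what produced those bands. The normal flora drives IL-18 strongly enough to conceal a mildly overactive sensor, even between sisters. Removing the flora takes away most of the wild-type signal and can leave the mutant's own output exposed.

The informative design therefore has four groups: each genotype germ-free, and each genotype SPF. Rederive the line by embryo transfer, breed littermates from heterozygotes, and verify sterility by culture and 16S PCR. Match ages and sexes, and snap-freeze flushed whole tissue. Measure IL-18 per milligram in one run, and blot one animal per lane to separate the 24 kDa precursor from the 18 kDa product.

Test the genotype-by-housing interaction, which is the germ-free genotype difference minus the SPF genotype difference. A positive interaction, a much lower wild-type background and a stronger cleaved band in germ-free mutants together support concealed maturation.

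Support for this design comes from a single line. Always retain the SPF animals, because sterility could abolish a phenotype that depends on microbial ligands.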